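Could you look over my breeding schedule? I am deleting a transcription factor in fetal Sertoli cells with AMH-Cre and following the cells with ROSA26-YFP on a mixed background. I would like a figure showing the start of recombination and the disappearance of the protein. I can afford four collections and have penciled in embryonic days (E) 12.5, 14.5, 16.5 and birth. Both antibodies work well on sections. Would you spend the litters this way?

The customary schedule centers on the cited E14–15 date and treats E12.5 as untouched, but that date is merely a limit on how late onset could be. Your line can have essentially all Sertoli cells YFP-positive at E12.5, with protein loss following in about a day. You could miss the start entirely.

Use E11.5, E12.5, E13.5 and E14.5 instead. Findings are mixed across labs, so stain E12.5 first to check your animals. If it is fully labeled, E11.5 becomes essential, though it is not guaranteed to be negative. Sex those embryos by PCR. Drop the birth collection, since deleted cells may have died by then.

Include Cre and reporter carriers with wild-type target alleles. Find Sertoli cells using GATA4 or WT1 and cord position, omitting the PAX8-positive rete. In each embryo, determine what proportion express YFP and what proportion of those lack your factor. Confirm excision by PCR on sorted fetal YFP-positive cells. Present the two changes as separate intervals, using "by" if your first stage is already complete.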